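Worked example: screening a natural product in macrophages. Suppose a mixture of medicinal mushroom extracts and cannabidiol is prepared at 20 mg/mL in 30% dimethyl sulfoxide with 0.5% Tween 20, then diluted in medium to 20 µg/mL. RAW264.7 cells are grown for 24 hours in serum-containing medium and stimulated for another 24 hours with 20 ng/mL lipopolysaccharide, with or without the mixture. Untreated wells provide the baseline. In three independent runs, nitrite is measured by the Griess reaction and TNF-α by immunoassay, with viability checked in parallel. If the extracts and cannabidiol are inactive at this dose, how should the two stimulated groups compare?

If the ingredients are inactive, the remaining difference between your stimulated groups is the vehicle, which only the mixture wells receive. Dimethyl sulfoxide can dampen responses to lipopolysaccharide, and Tween 20 can disturb membranes, so their final concentrations matter.

Going from 20 mg/mL to 20 µg/mL is a thousandfold dilution, leaving 0.03% dimethyl sulfoxide and 0.0005% Tween 20. Appreciable suppression by dimethyl sulfoxide generally takes several tenths of a percent or more, roughly ten times your level at least. The Tween amounts to about 5 µg/mL, well below its critical micelle concentration and the levels that usually damage cells, and serum proteins will bind some of it. Neither is likely to shift nitrite or TNF-α noticeably, and your parallel viability check would reveal unexpected cell loss. A matched vehicle well would document this, but its absence doesn't change the prediction.

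You should expect the two stimulated groups to give essentially the same nitrite and TNF-α, within ordinary experimental variation. Both should lie well above the untreated baseline, with similar viability in the two stimulated groups.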